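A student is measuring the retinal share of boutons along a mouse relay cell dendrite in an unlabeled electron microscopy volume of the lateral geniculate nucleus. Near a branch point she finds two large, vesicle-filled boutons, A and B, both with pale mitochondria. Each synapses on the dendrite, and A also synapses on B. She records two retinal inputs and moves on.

**Which entry is doubtful?**

B receives and makes synapses, marking it as an interneuron dendritic terminal (F2). Size and pallor cannot exclude that identity.

**How should she repair her count?**

She should search every pale or ambiguous bouton for incoming synapses and trace its parent, removing recipients and branches of interneuron dendrites from the retinal tally. Until then, it is putative and possibly inflated.

**Will every stack have this problem?**

Perhaps not, since evidence is limited and mixed. She should grade confirmed interneuron terminals blind to learn how often hers appear pale.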